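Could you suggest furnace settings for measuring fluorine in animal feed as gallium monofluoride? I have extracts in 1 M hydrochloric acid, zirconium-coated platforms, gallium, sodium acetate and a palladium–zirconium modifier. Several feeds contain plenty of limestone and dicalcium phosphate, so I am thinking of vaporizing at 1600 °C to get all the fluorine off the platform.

Vaporize at about 1300 °C, including for your most mineral-rich feeds. Preheat gallium and the palladium–zirconium modifier on the platform to 1100 °C, cool it, inject the extract with more gallium and sodium acetate, and pyrolyze at 500 °C before the reading.

Going to 1600 °C would buy no sensitivity, since the response tops out around 1200 °C. It would also make both minerals more troublesome. With 0.1 mg/L fluoride in simple solution, calcium at 200 mg/L goes from having almost no effect to costing about a fifth of the recovery. The excess reading from phosphate, at 400 mg/L phosphorus, grows from about a fifth to about a half. Those figures apply to each mineral alone and don't predict the net error in your extracts.

The lower setting solves only part of the problem, as 0.5–1.5 M hydrochloric acid still depresses the signal by about 10–30%. Look around 211.248 nm for phosphate structure, because spiking cannot correct an overlap. Then handle the sensitivity changes by diluting toward 0.1 mg/L fluoride and quantifying by standard addition.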